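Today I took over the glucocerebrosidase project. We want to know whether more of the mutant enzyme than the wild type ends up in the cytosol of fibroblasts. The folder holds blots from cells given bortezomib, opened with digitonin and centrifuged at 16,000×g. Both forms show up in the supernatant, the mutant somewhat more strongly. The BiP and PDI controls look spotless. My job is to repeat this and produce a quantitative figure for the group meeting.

What catches my eye is that both controls are ER residents, whereas this enzyme travels through the Golgi to lysosomes. Nothing on these blots follows the small carriers that move it, and 16,000×g will not bring them all down. BiP and PDI could look perfect while every supernatant band came from sealed vesicles. If the two forms traffic differently, even their ranking could be wrong. For now, each band only sets a maximum for the free enzyme extracted.

For the repeat, I will use roughly two million cells per 100 µl of isotonic buffer, on ice for 10 minutes, after titrating digitonin around 0.01% for fibroblasts. I will do the usual 10 minutes at 16,000×g in the cold and set aside the pellet and a little supernatant. The rest must go into the ultracentrifuge at 100,000×g for 30 minutes at 4°C, and I will keep both products.

Every fraction goes on the gel. I will accept the last supernatant only if Hsp90 is present and ERGIC-53, BiP and PDI are missing.

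Next I need to ask whether the enzyme in each supernatant is exposed. I will try 0.3 mg/ml trypsin for one hour at 4°C without detergent, beside a Triton X-100 control for digestibility. Enzyme that pellets at high speed and is cut only with Triton was inside vesicles. Antibody depletion without detergent, against an irrelevant antibody, can back this up.

After adjusting for cell equivalents, I will plot final supernatant / (final supernatant + both pellets) for each form. I cannot borrow a correction factor, since the evidence is sparse and the error varies by protein.

This omits cytosolic aggregates and enzyme stuck to membrane surfaces, so the pellets deserve protease protection and flotation. Bortezomib makes it a measure of accumulation. I will also look for signs of glycan addition and removal, since cytosolic enzyme might never have entered the ER.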